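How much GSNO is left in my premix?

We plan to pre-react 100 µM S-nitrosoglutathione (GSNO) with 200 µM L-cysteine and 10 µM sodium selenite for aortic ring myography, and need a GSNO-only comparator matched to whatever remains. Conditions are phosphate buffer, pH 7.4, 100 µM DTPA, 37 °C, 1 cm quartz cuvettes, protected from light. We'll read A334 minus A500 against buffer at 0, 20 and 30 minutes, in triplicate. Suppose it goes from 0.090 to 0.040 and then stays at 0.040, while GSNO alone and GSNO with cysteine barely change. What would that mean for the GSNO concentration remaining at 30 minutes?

Your starting absorbance fits 100 µM GSNO at about 900 per molar per centimetre, so direct conversion of 0.040 gives 44 µM. Whether that belongs in the comparator depends on what else absorbs at 334 nm by then.

Photolysis and trace copper are unlikely explanations for the fall, given darkness, DTPA and stable controls. The plateau is also chemically reasonable, because selenium catalyses thiol oxidation in aerated buffer and the reaction could stop when free thiol runs out. However, a finished reaction leaving absorbing products would look equally flat.

One candidate is S-nitrosocysteine. Cysteine takes the nitroso group from GSNO by reversible exchange, which needs no metal, and the two nitrosothiols have nearly the same spectrum. With twofold excess cysteine and an equilibrium constant near one, about two thirds of the GSNO could convert while the absorbance barely moved. Your flat cysteine control therefore shows only that total nitrosothiol is preserved. With selenite present, the proportions could shift again as the thiols are consumed.

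The other candidate is reduced selenium. Thiols convert selenite to selenotrisulfides and then colloidal elemental selenium, which absorbs and scatters more at 334 than at 500 nm, so your subtraction would not remove it. At 10 µM selenium, an effective coefficient of just 1,000 would supply a quarter of your final reading. Neither control contains selenium, so neither accounts for this.

I would treat 44 µM as an approximate ceiling, with a substantial risk that actual GSNO is far lower, possibly near zero. I am quite sure these readings cannot locate it within that range. Set the comparator by measuring the 30-minute premix with an HPLC separation that resolves GSNO from S-nitrosocysteine, against GSNO standards. Block free thiols with excess N-ethylmaleimide when you sample, so that exchange does not continue while the vial waits.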